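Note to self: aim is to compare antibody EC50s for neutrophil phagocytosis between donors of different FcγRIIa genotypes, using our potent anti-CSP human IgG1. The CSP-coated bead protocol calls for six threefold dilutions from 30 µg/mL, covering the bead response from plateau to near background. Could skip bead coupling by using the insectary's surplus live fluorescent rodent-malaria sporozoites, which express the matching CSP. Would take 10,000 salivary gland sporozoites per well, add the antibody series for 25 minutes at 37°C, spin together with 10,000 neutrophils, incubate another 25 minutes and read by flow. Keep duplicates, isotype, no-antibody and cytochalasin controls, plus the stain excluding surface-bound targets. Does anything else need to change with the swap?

A coated bead holds its antigen and its fluorescence whatever the antibody does, whereas a live sporozoite sheds CSP when it is crosslinked and can be injured by a potent antibody alone. Here the parasites spend 25 minutes at 37°C with that antibody before they meet a neutrophil, so the target may change with dose.

Adherent parasites posing as uptake don't worry me much, because the exclusion stain and cytochalasin cover that. Uptake driven by salivary gland material would appear in the isotype and no-antibody wells. The one-to-one ratio may limit signal, but the spin promotes contact, and a weak response would be obvious.

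What could pass all those controls is a curve whose EC50 means little. Six threefold dilutions end at about 0.12 µg/mL, and that reaches background for beads with their particular antigen density and total antigen load. With only 10,000 sporozoites, each densely covered in repeat epitopes, a potent antibody might still opsonize well at that concentration. Every donor would then sit near plateau, and the genotype difference would lie below the lowest dose. The no-antibody well would supply a baseline without locating the midpoint.

The top of the curve is also at risk. If high doses strip the coat or make parasites leak their fluorescent reporter, measured uptake could flatten or fall for reasons unrelated to FcγRIIa. The isotype cannot reveal this because it doesn't bind. I can't predict the size of either effect, but discovering one after using the genotyped donors would be expensive.

I would therefore run one pilot before swapping, using a single donor and twelve threefold dilutions from 30 µg/mL, with matching neutrophil-free wells to count fluorescent sporozoites after the full incubation. If uptake runs from background to a clear plateau at doses where those counts hold steady, I would use sporozoites and centre the series on that midpoint, leaving room for donor shifts either way. If parasites lose fluorescence within the rising part of the curve, or no usable curve emerges, I would couple the beads.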